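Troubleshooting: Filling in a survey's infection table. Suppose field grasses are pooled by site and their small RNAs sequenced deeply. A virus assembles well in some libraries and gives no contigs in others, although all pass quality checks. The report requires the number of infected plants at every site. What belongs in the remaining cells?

Entering zeros could erase sites where most plants would test positive. Even with tens of millions of reads, sequencing can miss more than half of the pool detections made by RT-PCR. The well-assembled libraries offer no detection limit for the others.

Likely cause: Some infected plants contribute too few viral small RNAs to register.

Remedy: Return to the individual extracts or saved tissue. Screen every pool by RT-PCR for every candidate in the survey, including pools without contigs. Run a positive control and an extraction blank, and sequence the products, as a host fragment can match the expected size. Re-extract plants behind surprising positives, and regard unrepeatable bands as possible contamination.

Then test each plant in the positive pools. Enter positives divided by plants tested, with a binomial interval. If plants were picked for symptoms, do not call this field prevalence.

If only pooled RNA remains, RT-PCR can establish presence but cannot supply a count. If RT-PCR cannot be run, fill the empty cells with "not detected by sequencing; number infected undetermined."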